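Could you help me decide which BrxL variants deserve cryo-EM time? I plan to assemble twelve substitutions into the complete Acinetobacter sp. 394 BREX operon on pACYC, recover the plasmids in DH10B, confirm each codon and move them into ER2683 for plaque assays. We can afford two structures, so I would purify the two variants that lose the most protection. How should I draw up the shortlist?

A quick ranking could send two harmless substitutions to the microscope. These assemblies can emerge from DH10B with inactivating mutations in virtually every clone, wiping out roughly hundredfold protection even though your codon reads correctly. Your best bet is to transform each assembly straight into ER2683, which gives intact clones, although assembly quality as well as the host could explain that difference. Sequence whole plasmids from several colonies per variant and keep the correct ones in ER2683. Rank only those, by empty-vector titre divided by variant titre, and choose your two structures from that ranking.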